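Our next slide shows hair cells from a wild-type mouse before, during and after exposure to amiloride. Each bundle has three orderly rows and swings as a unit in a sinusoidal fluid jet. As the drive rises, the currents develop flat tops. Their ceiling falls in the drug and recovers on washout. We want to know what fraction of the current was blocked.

Can we trust these ceilings? You would hesitate if the bundles were misshapen, with additional rows, because some rows can remain understimulated right up to the force that pulls them apart. But these have three orderly rows moving together, and recovery shows that they survived the stimulus. We can therefore read the plateaus as maxima. Measure the saturated peak-to-peak current in each condition, divide the drug value by the baseline value, and subtract from one. That gives you the fraction blocked at this concentration and holding potential.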